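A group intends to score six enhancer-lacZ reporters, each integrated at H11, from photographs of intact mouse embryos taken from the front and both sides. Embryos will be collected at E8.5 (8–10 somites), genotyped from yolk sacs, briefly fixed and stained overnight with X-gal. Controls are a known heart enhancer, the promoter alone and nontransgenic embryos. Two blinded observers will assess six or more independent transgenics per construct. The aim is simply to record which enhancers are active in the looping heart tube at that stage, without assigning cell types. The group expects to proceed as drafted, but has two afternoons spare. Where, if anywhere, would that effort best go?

At eight to ten somites, the heart tube bulges from the ventral surface just below the head folds, with very little tissue covering it. Whole-mount lacZ scoring is routinely used on older embryos, and it works when substrate can reach the tissue and the stained structure can be recognized from outside. I think both conditions hold at least as well here. The embryo is small and translucent, brief fixation should preserve the enzyme, and overnight staining leaves ample time for penetration.

The most plausible mistake is to credit the heart with stain in something behind it, particularly foregut endoderm or the neighboring splanchnic mesoderm. A frontal photograph alone could mislead in that way, but views from both sides separate the projecting loop from tissue dorsal to it. Sections would distinguish myocardium from endocardium, yet either counts as activity in the heart tube, so that distinction would not change a score.

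Could blue staining arise without enhancer activity? Nontransgenic embryos reveal endogenous galactosidase, and the promoter-only construct reveals background from the reporter at that locus. Targeting H11 largely removes the position effects that complicate random integration. Mosaicism could weaken an individual embryo, but six or more independent transgenics per construct make it unlikely that one odd specimen decides the result, and two blinded observers limit wishful scoring.

For false negatives, the known heart enhancer shows whether fixation and staining work in these embryos. A very weak enhancer could remain below detection, which is an ordinary limit of a reporter assay. One that switches on later is correctly negative at this stage. Persistence of beta-galactosidase could make earlier activity look current, but the tube has only just formed, so that blurs timing by hours, which matters little for a simple record of reporter activity. Yolk-sac genotyping leaves the relevant anatomy intact.

I cannot find an addition that is likely to change which of the six enhancers are recorded as active. The group should proceed as drafted and keep the two afternoons for other work.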